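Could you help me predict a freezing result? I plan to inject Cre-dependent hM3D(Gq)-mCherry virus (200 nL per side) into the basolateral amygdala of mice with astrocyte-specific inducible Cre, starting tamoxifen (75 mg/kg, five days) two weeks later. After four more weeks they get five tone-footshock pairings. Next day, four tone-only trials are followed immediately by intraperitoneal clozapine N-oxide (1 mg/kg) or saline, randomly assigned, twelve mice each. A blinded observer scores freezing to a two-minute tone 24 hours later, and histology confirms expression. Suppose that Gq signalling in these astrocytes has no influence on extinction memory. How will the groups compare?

Tamoxifen allows Cre to switch on hM3D(Gq) in the infected astrocytes, and the receptor stays essentially silent until it meets its ligand. Because you inject after the tone-only trials, both groups go through conditioning and extinction in the same state, and treatment can affect only what happens afterwards, including consolidation.

One might wonder whether CNO could shift freezing by itself, since mice convert some of it to clozapine. That would require enough clozapine at native receptors either to alter consolidation or to affect movement at the test. A single 1 mg/kg dose yields little clozapine, and off-target behavioural effects are mainly a concern at several times that dose. Both compounds also clear within hours, so they should be essentially gone when you score freezing a day later.

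Under your assumption, the CNO and saline groups should therefore freeze about equally, differing only by sampling variation. Four tone-only trials give fairly weak extinction after five pairings, so expect substantial freezing to remain in both groups, even with good expression on histology.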